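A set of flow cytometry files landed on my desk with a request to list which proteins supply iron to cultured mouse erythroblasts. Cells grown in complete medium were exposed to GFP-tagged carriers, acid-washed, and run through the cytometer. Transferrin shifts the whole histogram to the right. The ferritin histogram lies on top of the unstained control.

Overlapping histograms can occur because cytometers detect tags, and a few tags on ferritin accompany thousands of iron atoms. Equal delivery could look about a thousand times dimmer than with transferrin. GFP may also block binding, although neither explanation is established.

I will mark ferritin unresolved and offer it untagged to iron-deprived erythroblasts with working endocytosis. With transferrin excluded, does their hemoglobin recover beyond that of medium-only controls? Recovery that neither apoferritin nor an equal dose of free iron reproduces would put ferritin on my list, at least for starved cells.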